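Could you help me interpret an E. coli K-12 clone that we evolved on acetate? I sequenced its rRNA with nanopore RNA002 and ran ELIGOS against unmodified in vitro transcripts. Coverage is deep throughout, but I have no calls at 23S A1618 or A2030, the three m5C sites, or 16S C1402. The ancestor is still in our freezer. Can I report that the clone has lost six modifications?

Only A2030 is a candidate. Wild type normally gives a call there, so its absence suggests reduced RlmJ methylation. Your other five sites are normally missed even when modified, including A1618, which carries the same m6A.

Other labs' results are mixed, so check this pattern by processing your ancestor identically. Mark sites uncalled in both strains as undetermined. If the ancestor shows A2030, compare error rates there. A rate in your clone matching the unmodified transcript supports loss. Then sequence rlmJ with its promoter and confirm by oligonucleotide mass spectrometry.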